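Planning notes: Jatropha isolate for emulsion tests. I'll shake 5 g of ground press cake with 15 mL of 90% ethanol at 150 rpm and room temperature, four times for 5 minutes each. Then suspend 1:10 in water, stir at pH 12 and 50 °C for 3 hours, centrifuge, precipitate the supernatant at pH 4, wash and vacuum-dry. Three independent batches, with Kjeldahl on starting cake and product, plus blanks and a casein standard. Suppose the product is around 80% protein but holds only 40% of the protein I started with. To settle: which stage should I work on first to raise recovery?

If the cake is roughly 25% protein, each batch starts with about 1.25 g and loses about 0.75 g. That protein can leave in the ethanol, the alkaline residue, or the acid supernatant and washes.

Could the four ethanol washes be taking it? That would need a cake rich in alcohol-soluble prolamins, whereas Jatropha protein is mostly globulins, glutelins and albumins, which barely dissolve in 90% ethanol. Twenty minutes at room temperature should remove phorbol esters, some oil and sugars, and at most a few percent of the nitrogen. That is nowhere near a 60% loss, so the washes can stay as they are.

The alkaline step has two ways to lose much more. Pressing heats and aggregates protein, and some will remain in the particles even at pH 12. The wet pellet also holds dissolved protein. If it retains roughly 2–3 mL per gram out of the 10 mL added, a single spin discards 20–30% of what I have already extracted. Conditions are harsh enough that more alkali, heat or time would mainly add hydrolysis and damage the protein for emulsion tests.

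Precipitation will lose some albumins, peptides and non-protein nitrogen, but pH 4 is near the solubility minimum of the main proteins, so a small pH adjustment probably offers less. Starting and final Kjeldahl values cannot divide the loss between these two stages. I'll therefore measure nitrogen in the wet residue and acid supernatant of all three batches, and move to a pH 4–5.5 precipitation series if the supernatant holds more.

I'll work first on the alkaline extraction and separation: grind finer, hold the pH as it drifts, re-extract the pellet once, and pool the extracts before precipitating.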